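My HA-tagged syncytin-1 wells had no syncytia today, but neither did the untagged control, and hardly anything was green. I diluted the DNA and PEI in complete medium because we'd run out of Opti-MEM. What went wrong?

The complete medium is very likely the culprit. Serum proteins bind PEI and interfere with its forming complexes with DNA, so very little plasmid got into the cells. With hardly any green cells and no fusion in the untagged control, this was a failed transfection and tells you nothing about the HA tag.

You don't need to wait for Opti-MEM. Plain DMEM without serum or antibiotics works well, as does sterile 150 mM NaCl. For each well of a six-well plate, I would do the following:

- Seed fresh cells so they are about 70% confluent at transfection.
- Dilute 2 µg DNA in 100 µL plain DMEM, and 6 µL of 1 mg/mL PEI in another 100 µL. Keep your usual ratio if you have one that works.
- Combine them, mix straight away and leave for 15 to 20 minutes at room temperature.
- Add the mixture dropwise to the cells. They can stay in complete medium, because serum mainly matters while the complexes form.
- Check GFP at 24 hours and score fusion at 24 and 48 hours.

Include a GFP-only well alongside the tagged and untagged constructs. With 293T cells, you should see more than half of them green by the next day. If that well is still poor, try a fresh PEI aliquot and a younger batch of cells, or use a lipid reagent. If it is bright but the syncytin wells are not, check those DNA preparations on a gel. Bear in mind that GFP looks dimmer once it spreads through a large syncytium, so check by phase contrast or Hoechst too.

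Only if the untagged construct fuses and the tagged one does not, with similar transfection, should you suspect the tag. At that point, an anti-HA blot will show whether the protein is being made and cleaved.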